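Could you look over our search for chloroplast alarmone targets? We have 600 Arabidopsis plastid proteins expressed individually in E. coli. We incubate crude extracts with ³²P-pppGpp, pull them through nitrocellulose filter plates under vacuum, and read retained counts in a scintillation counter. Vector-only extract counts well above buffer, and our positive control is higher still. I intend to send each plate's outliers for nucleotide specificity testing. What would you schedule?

Schedule two runs of all 600 extracts, one as planned and one containing 100 µM unlabeled GTP. A filter retains probe on any protein, including host GTPases, which may explain your vector counts. Overexpressed GTP binders can also broaden the distribution. A selective plastid protein could look ordinary and never be sent for testing.

Begin with vector, a GTPase and a known selective binder under both conditions. You want the first two to drop while the third remains well separated. Adjust the GTP concentration if they do not. This pilot matters because the evidence is slim and comes from spot assays.

Next, convert counts to the fraction of input retained. For each plate in each run, subtract the mean and divide by the standard deviation, leaving controls out. Follow up anything over 2.5 in either run, checking the raw counts too. Signals lost with GTP suggest dual binders, while surviving or emerging hits suggest selective ones.

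Finish with binding and competition curves on purified proteins, including millimolar GTP before claiming physiological selectivity.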